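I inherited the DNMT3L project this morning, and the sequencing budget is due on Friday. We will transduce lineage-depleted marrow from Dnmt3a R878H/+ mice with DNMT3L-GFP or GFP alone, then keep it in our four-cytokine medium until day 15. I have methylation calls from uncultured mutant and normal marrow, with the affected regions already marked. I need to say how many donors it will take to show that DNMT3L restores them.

Where will my GFP control end up? Although R878H is dominant-negative, some DNMT3A activity survives, and culture probably keeps expression high. I should expect partial remethylation without DNMT3L, so budgeting on the uncultured gap would leave me short of donors.

If culture closes a fraction f of that gap, only 1 − f remains, and my donor count grows by about 1/(1 − f)². I'll provisionally use 0.5, meaning fourfold. That is a guess, which I'll check with a GFP-only pilot through day 15. I'll judge rescue against GFP cells harvested that same day.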